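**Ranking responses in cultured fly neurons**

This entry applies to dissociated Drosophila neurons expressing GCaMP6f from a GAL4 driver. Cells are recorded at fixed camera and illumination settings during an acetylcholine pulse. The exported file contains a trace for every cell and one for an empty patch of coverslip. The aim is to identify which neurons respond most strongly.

1. Plot peak F/F0 against background-subtracted baseline before ranking. Autofluorescence remains in F0 and may shrink the ratios of very dim cells severalfold.
2. Compare time to peak and half-width. Dim cells with small ratios but normal timing suggest weak expression rather than weak responses.
3. Stain for GFP and image indicator-free neurons to check expression and autofluorescence. This concern comes from limited evidence in mouse chromaffin cells and needs confirming in flies.
4. Report dim and bright cells separately, ranking only well-labeled ones, because a pooled ranking could reflect labeling.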